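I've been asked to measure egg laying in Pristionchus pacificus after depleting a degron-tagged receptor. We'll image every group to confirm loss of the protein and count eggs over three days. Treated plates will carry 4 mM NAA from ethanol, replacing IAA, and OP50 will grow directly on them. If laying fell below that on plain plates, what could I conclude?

Failed degradation is the obvious worry, but the imaging covers that. What catches my eye is that we're dosing the food along with the animal. Anything short of raw material underperforms and looks defective. An engineered enzyme can seem unable to make its new product simply because its host provides too little of the building block. My raw material is the lawn, and I could credit the receptor with eggs lost to hunger. In Pristionchus that's only a suspicion, so I'll compare lawns and untagged animals.

I can't count on NAA to protect the bacteria. Limited evidence says that at 4 mM both it and IAA, in ethanol, give poorer lawns than the salt K-NAA in water, for unknown reasons. I'll treat form and solvent as variables, and pilot egg laying on both K-NAA and IAA with matched ethanol and untagged controls, since in C. elegans their phenotypes can differ with no consistent winner.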